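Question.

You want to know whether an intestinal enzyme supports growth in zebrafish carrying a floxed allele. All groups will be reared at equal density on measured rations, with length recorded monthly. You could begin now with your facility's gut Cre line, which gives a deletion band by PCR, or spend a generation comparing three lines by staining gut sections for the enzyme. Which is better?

Model answer. Crowding often confounds fish growth, but density is equal here. The weakness is that evidence of some deletion stands in for evidence of complete deletion. Cells that an intervention misses keep functioning and shrink its apparent effect. Similarly, one marker in cells given several plasmids overcounts those expressing them all, for unknown reasons.

Here, enzyme-positive patches might sustain growth and hide a real requirement. That is a suspicion in fish, but it has a precedent in mice, although reports vary. The constitutive Robine Villin-Cre line can delete Lsd1 patchily and leave mice well, probably through compensation, whereas fully deleting JAX 021504 can slow growth and cause diarrhea.

Take the second route. Count enzyme-positive epithelial cells along the gut in several fish per line, breed from a line with almost none, and count again at the endpoint.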